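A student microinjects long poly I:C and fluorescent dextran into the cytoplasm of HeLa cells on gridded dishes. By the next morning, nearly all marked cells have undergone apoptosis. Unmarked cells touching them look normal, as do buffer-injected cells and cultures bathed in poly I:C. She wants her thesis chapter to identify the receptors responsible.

**1. Can she conclude that cytosolic sensors explain the deaths?**

No. She can report only that cytoplasmic delivery induced apoptosis. Unaffected neighbours argue against leakage, but injected cells have endosomes of their own. TLR3 can signal there through TRIF harmlessly because cFLIP restrains caspase 8. Once PKR stops translation, short-lived cFLIP disappears and the same signal kills.

**2. How should she find what the injected cells require?**

Most importantly, she should inject wild-type, PKR knockout, TRIF knockout and double knockout cells, with MAVS knockouts alongside. She should follow individuals from 3 to 24 hours, because an overnight endpoint can conceal partial protection. Expect TRIF loss to protect partly, double loss fully, and MAVS loss little.

She should also inject after six hours in 20 µM chloroquine or, separately, 20 mM ammonium chloride to block endosomal acidification. Stress granules stained for G3BP1 and TIAR should persist, showing that PKR still responds. These drugs are nonspecific, so naming TLR3 requires deleting it. How injected RNA would enter endosomes is unknown.

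**3. How can she demonstrate cooperation and explain it?**

She should trigger each pathway alone, then both. Poly I:C at 5 µg/ml in the medium should give nuclear IRF-3, no granules and little death. For PKR, she should add 10 nM coumermycin to PKR knockouts expressing a gyrase B–PKR fusion, with a kinase-dead control. Expect to lose about half, and raise the dose to confirm a plateau. Together, the stimuli should kill nearly everything.

Using surviving fractions, S(both) < S(external RNA) × S(PKR) suggests synergy, which should vanish without TRIF.

Finally, she should blot both cFLIP isoforms and cleaved caspase 8. Cycloheximide or cFLIP knockdown should sensitise cells to external poly I:C, while extra cFLIP should partly rescue combined stimulation. Other cell types may differ, and short 5′-triphosphate dsRNA kills more slowly through RIG-I, IRF-3 and interferon.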